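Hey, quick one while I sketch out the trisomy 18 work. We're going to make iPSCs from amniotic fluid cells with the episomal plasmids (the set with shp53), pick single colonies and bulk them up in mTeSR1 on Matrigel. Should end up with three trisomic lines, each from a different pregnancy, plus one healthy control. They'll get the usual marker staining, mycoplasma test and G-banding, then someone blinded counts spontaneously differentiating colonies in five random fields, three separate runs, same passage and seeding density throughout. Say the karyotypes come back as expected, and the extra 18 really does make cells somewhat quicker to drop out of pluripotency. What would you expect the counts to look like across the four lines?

The shp53 catches my eye, because damping p53 during reprogramming can let cells with DNA damage through, and picking single colonies then fixes whatever they carry. G-banding misses changes below roughly 5 to 10 Mb, so a clone could have a small deletion or duplication that affects how readily it differentiates.

For that to produce a false trisomy pattern, though, your three lines, from separate pregnancies and separate reprogramming events, would each need a change pushing the same way. That's unlikely, particularly as culture tends to select for cells that survive and self-renew better. The control goes through the same process. With only one control, a variant there could shift your baseline, but it would have to make that line distinctly more prone to differentiate to erase a real effect. I'd treat hidden variants as part of ordinary line-to-line scatter, and they don't change my prediction.

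I'd expect all three trisomic lines to average more differentiating colonies than the control, by a modest margin that varies between lines. Most colonies in all four should still look compact and undifferentiated, and all should stain for pluripotency markers. The excess would appear as more colonies with flattened, loose edges or differentiated patches. The control will have some of those too.

Five fields is a fairly small sample, so individual fields will overlap a lot, and the mildest trisomic line may tie with or dip below the control in one run. The direction should be clearer in the averages over all three runs. Express the counts as a fraction of all colonies scored, and plot each line separately with its three run values, since the line is your biological replicate. The size of the gap will be approximate against a single control, but the likely picture is the control lowest and the three trisomic lines spread somewhat above it.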